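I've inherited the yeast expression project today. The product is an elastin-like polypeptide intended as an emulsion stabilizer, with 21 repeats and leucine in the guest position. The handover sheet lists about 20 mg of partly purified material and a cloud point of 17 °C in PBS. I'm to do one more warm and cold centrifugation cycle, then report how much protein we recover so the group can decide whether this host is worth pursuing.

Normally I'd stir the warm pellet into a little cold buffer and spin again, but that assumes cooling undoes the aggregation. A chain this short and hydrophobic may stay aggregated well below 17 °C, even though a much longer one would dissolve. I could throw away good product and blame the yeast.

Above all, then, I need a short warm step and sonication before the cold spin. I'll have the centrifuge ready before heating and an ice bucket beside it, since the room itself is warm enough to keep this protein assembled. Dividing 20 mg by 0.4 mg/mL gives 50 mL, so I'll use 60 mL of ice-cold PBS to stay under that approximate limit. I can't count on volume alone to dissolve the pellet. The suspension gets 30 minutes in the bath sonicator, with fresh ice as needed.

The evidence comes from a narrow set of constructs, and labs don't all agree. I'll therefore spin one aliquot and look at both fractions on a gel. If my band is in the pellet, the batch gets more cold buffer and another sonication first.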